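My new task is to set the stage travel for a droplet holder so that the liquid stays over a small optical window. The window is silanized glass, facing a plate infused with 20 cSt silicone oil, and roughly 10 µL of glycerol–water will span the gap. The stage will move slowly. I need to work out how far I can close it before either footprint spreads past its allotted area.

I should base the travel on angle and contact radius measured at both ends with oil present. Oil crosses to the window but doesn't lubricate it. The angle there sweeps a wider range than on oil-free plates, without plateaus, and the edge hardly shifts. Most sliding happens on the infused plate, so that footprint needs particular watching. Predictions made this way haven't been tested against dry-angle ones, but I can observe my whole travel directly. I'll film slow cycles and set the stop before either radius reaches its boundary.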